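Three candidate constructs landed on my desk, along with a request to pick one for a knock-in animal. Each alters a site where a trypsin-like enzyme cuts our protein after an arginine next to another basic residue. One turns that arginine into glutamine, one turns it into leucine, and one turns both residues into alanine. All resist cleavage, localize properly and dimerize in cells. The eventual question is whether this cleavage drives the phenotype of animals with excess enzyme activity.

On paper this is a tie, which makes the double look like free insurance. It could cost us the experiment, though. A variant can pass every one of these tests and still be nearly null in an animal, mimicking the very illness we hope to cure. Meanwhile, losing the mapped arginine alone may stop most of the cutting.

I am picking glutamine, an uncharged residue of roughly similar size. Only substantial cutting in tissue, with the enzyme unrestrained, would justify going after its neighbor.

The breeding request matters just as much. It must include wild types, substrate knockouts and protease knockouts, so I can place our otherwise normal homozygotes among them by lifespan, tissue sections and a measured function. Looking like the protease knockout would suggest that the cut has a normal job. Looking like the substrate knockout would rule the line out. Rescue gets assessed while the allele alone still leaves tissue healthy.

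I should admit in the proposal that the precedent is narrow. It does not separate the effect of changing two residues from that of choosing alanine.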